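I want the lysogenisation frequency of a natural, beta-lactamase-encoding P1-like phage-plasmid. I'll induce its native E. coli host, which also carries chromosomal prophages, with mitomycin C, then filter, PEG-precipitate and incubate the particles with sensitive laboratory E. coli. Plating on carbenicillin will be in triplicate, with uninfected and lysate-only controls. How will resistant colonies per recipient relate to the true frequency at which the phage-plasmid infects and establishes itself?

I'll follow the resistance gene from the donor. After induction, it is packaged mainly as part of the phage-plasmid's own genome. Another prophage could package it by generalized transduction, but that is a rare error, and the fragment would then need to recombine, transpose or replicate in the recipient. A P1-sized genome also won't fit a typical lambdoid head. Unless the phage-plasmid is barely infectious, I expect this route to be negligible.

Filtration and PEG will lose or damage some particles, which lowers the dose. Of those that inject, some meet restriction, some grow lytically and some establish as plasmids. Only the last group belongs in the number I want. However, real lysogens can still be lost if co-induced phages kill them or they are plated before expressing enough beta-lactamase. Killing would become large if those other phages approached one infectious particle per cell. With diluted lysate and a short recovery, I expect modest losses, whereas a long incubation would add division and secondary infection.

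The donor also releases beta-lactamase, which passes the filter and could persist in the PEG pellet. Neither control would reveal it, since one lacks enzyme and the other lacks cells. But most soluble enzyme leaves with the supernatant, and washing the recipients removes nearly all the rest. Substantial carry-over would tend to give hazy growth or satellites that fail on restreaking.

So I expect resistant colonies per recipient to be a reasonable, probably somewhat low, estimate of the fraction that became lysogens at that particular dose. It will be well below the fraction infected if most infections are lytic, and it is not a per-particle probability. I would count recipients at infection, wash before plating, use a range where colonies scale with lysate dose, and confirm restreaked colonies by PCR for separated phage-plasmid loci.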